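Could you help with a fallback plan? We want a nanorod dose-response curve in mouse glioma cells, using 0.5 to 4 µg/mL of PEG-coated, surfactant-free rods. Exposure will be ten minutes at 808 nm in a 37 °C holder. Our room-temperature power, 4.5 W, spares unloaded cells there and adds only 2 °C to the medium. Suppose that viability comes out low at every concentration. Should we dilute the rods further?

Leftover surfactant is what most people would blame, but your rods are free of it. Before diluting, notice that all your wells share an exposure whose harmlessness belongs to a different starting temperature. The nearer a sample begins to its damage threshold, the less energy it takes to cross it, particularly where heating is uneven.

Your holder removes roughly 15 °C of headroom, and the 2 °C figure probably understates what the cell layer experiences. The beam could then depress every point on the curve. Dilution wouldn't cure that, and the rods would seem far more potent than they are.

Turn to the power first. Unloaded cells can tolerate three- to fivefold less at 37 °C, so expect 4.5 W to injure them. Go down to 0.5 W and climb in 0.5 W steps to 2.5 W, without rods, in the warm holder. Don't begin at 1.5 W, which may already be too much. At 24 hours, measure metabolism and count cells against unirradiated wells held just as long. Rebuild your curve below the first loss, keeping a laser-only control on every plate.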